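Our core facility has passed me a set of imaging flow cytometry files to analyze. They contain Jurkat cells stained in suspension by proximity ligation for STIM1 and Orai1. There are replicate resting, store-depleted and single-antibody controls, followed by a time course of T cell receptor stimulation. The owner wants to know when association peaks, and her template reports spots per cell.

Changing the instrument does not change the clustering. Spots may swell without multiplying, so her template could draw a flat curve through a real response. I will export spot number, integrated intensity and mean area (masked area divided by number), using a fixed-threshold mask that keeps big spots whole. The feature that best distinguishes depleted from resting controls, replicate after replicate, gets locked in before I plot the time course. I cannot borrow that choice, because findings on counts conflict between labs and the cause is unknown. It needs checking on this cytometer.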